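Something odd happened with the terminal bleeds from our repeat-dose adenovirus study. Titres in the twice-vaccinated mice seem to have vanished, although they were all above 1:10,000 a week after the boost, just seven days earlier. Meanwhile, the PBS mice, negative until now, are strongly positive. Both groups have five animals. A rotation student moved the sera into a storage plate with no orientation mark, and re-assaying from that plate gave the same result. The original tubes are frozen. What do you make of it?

My best bet is that the storage plate was turned 180 degrees during filling or afterwards, or that the two groups were loaded in each other's positions. Titres above 1:10,000 don't vanish in a week, and PBS mice turning positive at the same time points strongly to a swap. Re-assaying from that plate would simply repeat the error.

Thaw the ten original tubes on ice and run them yourself at 1:100, 1:1,000 and 1:10,000, alongside the matching storage wells, a post-boost positive and a known negative. Meanwhile, check whether rotating the plate map explains the pattern, including any empty wells.

If the tubes give the expected result, the plate was the problem. Repeat the full titrations from the tubes and use those values, since relabelling the old data could misassign individual mice.

If the tubes are also reversed, the likely cause is mislabelled tubes or switched cage cards at the terminal bleed. Check ear marks, if you kept the carcasses, against the collection records. Saved spleens or other tissue could establish who was vaccinated through antigen-specific responses or vector PCR. If identity remains uncertain, exclude the terminal bleed and report the post-boost data.

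For future plates, mark A1 on the plate itself and use an asymmetric layout with a positive control in one corner.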